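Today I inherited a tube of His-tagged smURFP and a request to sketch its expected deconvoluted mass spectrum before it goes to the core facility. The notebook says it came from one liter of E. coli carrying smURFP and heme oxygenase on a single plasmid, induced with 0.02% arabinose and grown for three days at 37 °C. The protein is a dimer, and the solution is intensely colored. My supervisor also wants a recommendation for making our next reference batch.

My first thought is one biliverdin per dimer, which would give two equal peaks. But that treats loading as a constant of the protein, when it depends heavily on expression level. For this system, 0.02% arabinose is strong induction, and chains probably accumulate faster than biliverdin does. Neither the shared plasmid nor three days of growth ensures filling. The color only tells me that some chromophore is there.

1. I will sketch a dominant apo peak and a holo peak about 583 Da heavier, at roughly a quarter of its height. That corresponds to about one chain in five being loaded.

2. For the next batch, I will grow cultures at 0.02% and 0.002% arabinose side by side. This is the change that should matter most. I expect the lower dose to load the large majority of chains, and I will choose on occupancy as well as milligrams.

3. I will request denaturing intact-protein LC-MS on each preparation, with scans summed over the elution of both forms so that neither is undercounted. From the deconvoluted intensities I get f = holo/(apo + holo), assuming similar ionization. The mean per dimer is 2f. Both sites can fill, so f above 0.5 is believable and implies doubly loaded dimers.

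4. To approach saturation, I will take the weakly induced material and mix 40 µM protein with 400 µM biliverdin in PBS containing 10% fetal bovine serum. After shaking for 24 hours at 37 °C, I will repurify on nickel resin to remove serum and free pigment.

5. I will repeat the LC-MS, expecting very little apo signal. Chromophore absorbance per total protein should also rise. A zinc-stained gel would not give me the fraction.

These expectations have little replication behind them, so our own spectra get the last word. I also cannot promise that added biliverdin would saturate the inherited tube, since that is established only for protein that starts out well loaded.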